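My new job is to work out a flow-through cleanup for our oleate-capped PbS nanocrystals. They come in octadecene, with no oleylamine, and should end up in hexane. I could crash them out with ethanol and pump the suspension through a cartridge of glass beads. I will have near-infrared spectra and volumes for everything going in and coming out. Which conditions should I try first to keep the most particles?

Each spectrum reflects the particles that reached that fraction, so first-exciton absorbance times dilution factor times volume tells me where they went. A good product figure needs them to stay put during loading.

Would crashing them out ensure that? I can't assume so. With CdSe/ZnS, ethanol makes clumps that, judged by eye, don't stick to flat slides. Whether a packed bed holds them is an open question. What does work for those dots is loading onto silanized nonporous glass beads in methanol, which leaves the oil as its own phase. But that is known for one oleylamine-containing crude, and mine differs in both particle and ligand.

So I'll mix a little crude with octadecyl-silanized beads and methanol, looking for coated beads rather than free droplets or flocs. Then a small column gets the final say: load in methanol, wash with methanol, wash briefly with ethanol, and elute with hexane. If the PbS stays on until the hexane, I'll keep that sequence. Otherwise I'll try another solvent or coating, and centrifuge in the meantime.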